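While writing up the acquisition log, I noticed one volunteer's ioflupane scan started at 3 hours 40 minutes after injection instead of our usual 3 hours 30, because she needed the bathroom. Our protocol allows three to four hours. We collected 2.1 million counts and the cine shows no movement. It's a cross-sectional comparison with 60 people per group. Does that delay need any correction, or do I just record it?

Just record it, and keep her in the analysis. At 3 hours 40 minutes she is comfortably within your protocol window, so it isn't a deviation and needs no correction.

Ioflupane binding ratios are fairly stable from about three to six hours after injection, and any change over ten minutes will be far smaller than normal test-retest variation. Physical decay over that time is under 1%, and it cancels in the ratio because it affects the striatum and reference region equally. Your 2.1 million counts are also well above the usual 1.5 million minimum.

For the log, you could write: "Acquisition started 220 minutes after injection (usual 210, permitted 180 to 240) following a bathroom break. Total counts 2.1 million, no motion on cine." When you write the paper, report the mean and range of the injection-to-scan interval for each group.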